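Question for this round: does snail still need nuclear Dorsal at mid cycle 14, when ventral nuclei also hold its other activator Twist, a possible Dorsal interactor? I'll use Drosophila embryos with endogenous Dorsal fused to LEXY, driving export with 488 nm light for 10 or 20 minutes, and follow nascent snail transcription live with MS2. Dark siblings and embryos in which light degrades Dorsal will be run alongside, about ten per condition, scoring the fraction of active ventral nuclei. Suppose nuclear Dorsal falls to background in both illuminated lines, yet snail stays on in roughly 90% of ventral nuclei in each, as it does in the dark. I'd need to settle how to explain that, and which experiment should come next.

One concern with LEXY is that exported Dorsal could carry Twist out with it. That would confound a loss of snail transcription, but it cannot readily explain persistence. The degradation line also removes Dorsal by another route and gives the same result, so any co-export is too small to matter here.

The MS2 spots could also outlast initiation while loaded polymerases finish. For a typical reporter this takes only a few minutes, so it would not sustain 90% of nuclei through 20 minutes, provided Dorsal clears early in the exposure. Dorsal below your detection limit is harder to exclude completely, but snail normally needs high levels to switch on, and two removal methods agree. A trace is unlikely to be the main driver, although spot intensities could reveal reduced output that the active fraction misses.

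I would conclude that by mid cycle 14, snail no longer needs appreciable nuclear Dorsal to stay on over this interval. The likeliest explanation is that Dorsal starts the programme and Twist, which sustains its own expression, then maintains snail. Your result does not yet show that Twist is responsible.

Next, remove Twist acutely at the same stage, using a degron or LEXY tag, and compare loss of Twist, Dorsal, both and neither. This is cleaner than a twist null, in which snail is already weakened. If snail fails with Twist loss alone, Twist has taken over; if it fails only with both removed, they act redundantly. Persistence without either would point to another maintenance input.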